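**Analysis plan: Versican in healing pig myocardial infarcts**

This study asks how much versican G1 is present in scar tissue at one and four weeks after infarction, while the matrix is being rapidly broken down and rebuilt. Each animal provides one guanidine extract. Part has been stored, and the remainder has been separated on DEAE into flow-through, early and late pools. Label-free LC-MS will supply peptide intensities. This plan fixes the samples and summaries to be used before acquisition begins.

**Primary outcome.** Time points will be compared using summed G1 peptide intensity in the stored, unfractionated extract. Although the late pool is richer in proteoglycans, it selects for glycosaminoglycan chains and misses cleaved G1. Increased cleavage could therefore be misread there as decreased abundance.

**Fraction comparison.** All samples will undergo identical deglycosylation and trypsin digestion and be injected at equal peptide mass. We will total intensities per 50 residues and display log2(late pool/extract) beside the domain boundaries. Fractions from the same animal will be compared by Bonferroni-corrected repeated-measures ANOVA. G1 should weaken wherever its proportional recovery is below that of total protein.

**Secondary outcome.** Late-pool G1 and G3 will describe chain-bearing forms. They will not be merged, because a G3 increase could offset a G1 decrease. G3 will not be equated with intact versican.

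**Verification.** The predicted G1 loss comes from limited evidence in human aneurysms and may not hold in scars with little cleavage. A pilot at both time points will test it, with immunoblots to establish whether versikine elutes early and large versican late.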